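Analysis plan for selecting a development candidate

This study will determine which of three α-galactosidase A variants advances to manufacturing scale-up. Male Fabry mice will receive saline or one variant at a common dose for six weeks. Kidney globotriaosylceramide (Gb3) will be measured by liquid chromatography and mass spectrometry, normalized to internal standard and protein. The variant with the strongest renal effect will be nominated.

Non-, mono- and di-hydroxylated Gb3 will be measured and summed separately in each animal. Nomination will depend on the non-hydroxylated sum, compared between variants as geometric mean ratios with confidence intervals.

Total Gb3 will not determine selection. The hydroxylated forms, roughly half of untreated kidney storage, are expected to persist under enzyme treatment and would push every ratio toward one, potentially obscuring the best candidate.

Each class and the total will also be reported as a percentage of saline. Because prior evidence is limited, these percentages will be used to verify that persistence.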